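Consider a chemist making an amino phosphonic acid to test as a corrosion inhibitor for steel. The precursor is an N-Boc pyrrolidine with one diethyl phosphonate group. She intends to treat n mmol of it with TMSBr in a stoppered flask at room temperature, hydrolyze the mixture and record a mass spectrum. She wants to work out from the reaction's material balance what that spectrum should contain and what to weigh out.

Each cleaved ester yields one ethyl bromide, so 2n mmol accumulates beside n mmol of amine. Silyl-mediated deprotection need not supply enough acid to protonate that amine. Even without base, therefore, some can become irreversibly ethylated and appear 28 mass units higher.

It follows that a competing nucleophile must be present throughout, in excess of 2n. Include 3-mercaptopropyl silica weighing 4n/L grams, where L is its loading in mmol/g, plus 4n mmol of triethylamine, which presumably assists capture as a filterable thioether. Experience is limited to piperidines, so check a small batch by LC-MS.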